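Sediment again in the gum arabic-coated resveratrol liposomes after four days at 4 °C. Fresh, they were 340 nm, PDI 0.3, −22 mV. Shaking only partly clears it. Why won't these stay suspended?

They are probably flocculating because an incomplete gum layer bridges neighboring vesicles. Your fresh size and PDI suggest that clusters are there from the start, though resveratrol crystals could also explain the stubborn sediment.

Look at the sediment under crossed polarizers first. Bright needles or plates suggest resveratrol, while shapeless clumps suggest flocs. Then refrigerate drug-free coated vesicles, loaded uncoated vesicles and gum alone, which test these three causes respectively.

1. Coverage is too low. Screen 0.25, 0.5 and 1% final gum at about 0.1% lipid, adding vesicles to the stirred gum in low-salt buffer. Gum binds weakly to anionic lecithin, so if more makes things worse, suspect depletion by free polymer and reduce it.

2. Resveratrol is crystallizing in the cold. Halve the loading, or start near 1:30 drug to lipid by weight, and remove unentrapped drug before coating. Protect it from light throughout.

3. The gum contains insoluble material. Hydrate it overnight and centrifuge at 10,000 × g for 20 minutes before use.

Starting with vesicles of 100 to 150 nm will also slow settling. If sediment persists, put a chitosan layer beneath the gum at pH 4 to 5 to anchor it, or freeze-dry fresh batches with 5 to 10% trehalose. Assay the supernatant before using this batch, since its dose may have fallen.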